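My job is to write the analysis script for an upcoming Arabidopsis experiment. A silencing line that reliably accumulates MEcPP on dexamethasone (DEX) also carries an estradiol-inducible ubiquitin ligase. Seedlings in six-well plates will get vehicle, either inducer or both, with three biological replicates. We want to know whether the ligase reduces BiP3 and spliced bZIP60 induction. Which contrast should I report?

Laying out the design table, I find that the columns for "ligase induced" and "estradiol present" are identical. When a treatment is compared only with its absence, its incidental burdens get counted as specific activity. Yeast short of sphingolipids offer an example: α-synuclein seems uniquely troublesome beside soluble controls, yet a harmless fluorescent protein can also turn toxic once sent to the membrane.

My obvious contrast, both inducers minus DEX, would likewise sum ligase and steroid, and probably exaggerate relief. Estradiol itself can reduce these markers in the parental silencing line, without altering silencing or MEcPP. No script can separate identical columns.

I'll ask for the first run to swap its unstressed groups for parental ones. Groups 1 and 2 will be the parent on DEX, without and with estradiol, and groups 3 and 4 the ligase line treated likewise. Using group means of y = Ct(reference) − Ct(marker), I'll report (y4 − y3) − (y2 − y1) with its confidence interval.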